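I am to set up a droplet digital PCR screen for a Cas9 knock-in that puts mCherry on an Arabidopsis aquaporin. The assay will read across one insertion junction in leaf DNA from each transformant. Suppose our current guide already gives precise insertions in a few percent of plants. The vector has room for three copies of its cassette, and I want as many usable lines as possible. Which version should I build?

However accurately droplets count, they report one junction. At Arabidopsis ROS1, where one guide works well, three or four cassettes reduce precise knock-ins severalfold while junction positives stay high. My assay would miss that loss.

The decline is known from that locus, and results differ between labs, so I'll check ours: one cassette against three, side by side, same donor and Cas9 line, several hundred transformants each. I'll rank them by correct full-length alleles, amplified with primers outside both homology arms. Meanwhile, our working construct keeps its single cassette.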